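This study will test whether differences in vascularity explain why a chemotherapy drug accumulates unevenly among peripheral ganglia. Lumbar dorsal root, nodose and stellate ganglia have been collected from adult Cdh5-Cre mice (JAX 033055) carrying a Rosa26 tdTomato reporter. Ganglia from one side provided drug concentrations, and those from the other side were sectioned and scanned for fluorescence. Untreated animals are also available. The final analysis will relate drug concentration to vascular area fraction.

Vascular area fraction will be defined as the area of CD31-positive tubular profiles divided by ganglion area. Reporter area will not be used, because this driver is expected to label nearly all dorsal root and nodose neurons while leaving sympathetic stellate neurons unlabeled. Transient embryonic promoter activity is the probable cause. The error would inflate only the sensory ganglia and could create a false association with drug concentration.

Sections will be stained for CD31 and NeuN and segmented blind to drug values. Concentration will then be regressed on vascular area fraction, with and without adjustment for ganglion type, using mouse as a random effect.

Support for the labeling pattern is limited to one strain and one Rosa26 allele. We will therefore report the percentage of NeuN-positive cells carrying tdTomato in several untreated adults, separately for each ganglion type. Vessels will serve as internal positive controls, and reporter-negative littermates will set the threshold.

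Any follow-up requiring unlabeled dorsal root ganglion neurons will use Tie2-Cre (JAX 008863), with blood-lineage cells excluded and nodose labeling checked first.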